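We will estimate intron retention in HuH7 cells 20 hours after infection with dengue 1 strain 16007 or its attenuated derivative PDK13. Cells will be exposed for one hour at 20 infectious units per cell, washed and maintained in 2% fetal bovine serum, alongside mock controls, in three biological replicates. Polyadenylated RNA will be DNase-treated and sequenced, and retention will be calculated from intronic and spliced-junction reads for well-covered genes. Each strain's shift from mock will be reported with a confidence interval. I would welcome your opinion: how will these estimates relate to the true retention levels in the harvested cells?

Let's follow a cell through the experiment. It meets virus for an hour, is washed, and then sits in 2% serum. The drop in serum may alter its splicing somewhat, but the mock cell experiences that too. By 20 hours it is probably making viral proteins and coping with ER stress, and with prompt lysis we capture that state. Dengue RNA has no poly(A) tail, so little of it competes for our reads.

We might worry that one strain runs ahead of the other, leaving their cells at different stages. That could matter if we claimed an intrinsic difference in how the strains affect splicing. But we are asking what the cells contain at 20 hours, and even a large lag would be part of that truth and would not bias its measurement.

Now let's follow a transcript. If it is still being made, it has introns but no tail, and selection mostly discards it, which helps us avoid counting ordinary unfinished splicing as retention. If it is polyadenylated with an intron still inside, we capture it, provided lysis includes the nuclei. If it has already been destroyed by nonsense-mediated decay, it is absent from both the cell and our count. We therefore measure standing levels, which reflect decay as well as splicing.

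Could intronic reads mislead us? DNase removes the main false source, and good coverage limits sampling noise. Length and 3′ coverage biases can distort individual introns, but with similar RNA integrity they act much alike in infected and mock samples.

So we expect the estimates to track true retention in the polyadenylated RNA of the harvested cells, with no large systematic distortion. The shifts from mock should be more accurate than the absolute percentages, and the confidence intervals should reasonably describe their uncertainty. We should report them as steady-state retention at 20 hours.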